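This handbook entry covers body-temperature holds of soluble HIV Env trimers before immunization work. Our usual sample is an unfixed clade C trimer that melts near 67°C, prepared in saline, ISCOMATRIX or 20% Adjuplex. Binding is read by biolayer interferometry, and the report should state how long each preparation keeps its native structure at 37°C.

Sample the Adjuplex tube within hours, and plan for no detectable binding by day three. Carbomer-lecithin can overwhelm thermostability, although saline preserves most binding for a week and saponin complexes about half.

1. Take aliquots at 0, 2, 6, 12, 24, 48 and 72 hours, because daily sampling could miss most of the decline. Follow the other tubes through day seven.
2. Dilute late aliquots minimally and include adjuvant blanks, since only background may remain.
3. Use a trimer-specific apex antibody and a CD4-binding-site antibody that also recognizes monomer. Report each as 100 × response / untreated starting response, within the linear range. Both fall together, so their ratio conceals damage.
4. Report open-form antibody responses directly and run native gels, because trimer can vanish without open forms appearing.
5. If decay is too fast, change adjuvant or test glutaraldehyde-fixed trimer alongside unfixed. Lasting binding by fixed protein also argues against assay interference.

These expectations come from few trimers, so pilot each new construct and adjuvant dose. Decay in a tube does not prove vaccine failure.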